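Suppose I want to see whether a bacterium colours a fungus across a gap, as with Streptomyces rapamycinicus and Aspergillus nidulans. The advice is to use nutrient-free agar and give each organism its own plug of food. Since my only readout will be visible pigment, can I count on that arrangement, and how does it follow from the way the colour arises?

Yes, for this pair it gives readily visible yellow before contact. A positive reading requires the secreted inducer to reach the fungus and the resulting pigment to show. Food everywhere produces dense mycelium, where colour seems much harder to see, possibly because each cell receives less inducer. Restricting food to plugs supports both partners while keeping the spreading mycelium thin. So set Aspergillus minimal agar and M79 plugs opposite each other in nutrient-free agar, inoculate them with fungus and bacterium respectively, and incubate for seven days at 30°C. Count yellow beyond that of a fungus-only control as induction.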